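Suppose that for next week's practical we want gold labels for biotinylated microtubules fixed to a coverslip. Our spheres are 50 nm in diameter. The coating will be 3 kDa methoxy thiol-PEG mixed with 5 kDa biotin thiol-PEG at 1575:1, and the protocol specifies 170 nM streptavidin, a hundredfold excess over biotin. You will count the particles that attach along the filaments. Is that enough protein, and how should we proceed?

It is enough. There is a case in which such an excess falls short: when a few biotins sit on 5 kDa chains within a brush that is also 5 kDa. Those particles bind their targets roughly ten times more slowly, and it takes micromolar streptavidin to restore most of their activity. But look at our two reagents. The background is 3 kDa and the tether is 5 kDa. Particles with that coating become active at nanomolar protein concentrations, so we can follow the protocol.

Begin by mixing the two PEGs in the stated molar ratio, before they meet the gold, so that both reach the surface together. Coat the spheres, which gives you nominally five biotins on each. Spin them down and wash them, because leftover biotin PEG would use up streptavidin.

Next, work out the amounts. A final particle concentration of 0.34 nM, times five, is 1.7 nM biotin. A hundred times that is our 170 nM streptavidin.

Now set the protein stirring and add the particles slowly. Why in that order? Streptavidin has four binding sites and can join two particles together. When each particle enters plenty of protein, its biotins tend to be filled before a bridge can form.

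After the incubation, wash again. Any free streptavidin left behind would take up the sites on your microtubules. Resuspend the gold, measure its concentration, and dilute it so that every bench uses the same number of particles.

Finally, flow the labels in and count attachments over a fixed time. Do the same in a chamber whose biotins you have blocked, and subtract that count to obtain specific binding.

Going to micromolar loading would cost about ten times as much protein for very little gain with these particles. We will load at 170 nM, as written.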